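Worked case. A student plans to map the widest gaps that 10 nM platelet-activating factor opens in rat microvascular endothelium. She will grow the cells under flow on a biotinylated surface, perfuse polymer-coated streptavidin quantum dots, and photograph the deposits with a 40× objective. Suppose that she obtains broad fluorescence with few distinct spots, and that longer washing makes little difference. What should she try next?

The method locates large holes by seeing where a large marker ends up. This requires the marker to be excluded everywhere else. One that can enter the surrounding wall will label the wall too, and because the wall's area is so much greater, the holes may vanish into the background.

Here the wall consists of cell bodies, which the dots appear to traverse even without stimulation, perhaps by virtue of their amphiphilic coating. Rinsing would remove neither dots bound beneath cells nor dots inside them. She might wrongly infer that the junctions had failed everywhere, or that no discrete gaps had formed.

She should replace the marker, because size selects among tracers only when they use the same passage. At baseline, these dots can have about quadruple the apparent permeability of avidin, despite being much larger. The suitable probe is the 300 kDa protein phycoerythrin-NeutrAvidin, at about 0.1 µM in 1% albumin. After stimulating and flushing, she should overlay its deposits on cell outlines, expecting spots at three-cell junctions. FITC-avidin, run for comparison, should trace the junctions generally.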